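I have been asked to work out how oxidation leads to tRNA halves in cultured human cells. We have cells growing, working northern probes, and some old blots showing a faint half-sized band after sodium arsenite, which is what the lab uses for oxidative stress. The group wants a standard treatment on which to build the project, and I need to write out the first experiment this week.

Everything depends on choosing a treatment whose halves actually come from oxidation. In U2OS cells, the antioxidant N-acetylcysteine (NAC) leaves arsenite-induced cleavage untouched, so our old band is poor evidence of that. NAC does abolish the response to menadione, which makes menadione my starting point.

It should also give a stronger signal. Angiogenin and related RNases begin cutting when they leave their inhibitor, RNH1. More halves accumulate when oxidation inhibits RTCB, a ligase that probably reseals nicked tRNA. Menadione triggers both events, whereas arsenite only frees the RNases. Hydrogen peroxide only inhibits RTCB, so it could persuade me that oxidation does nothing.

My plan is as follows.

1. I will give U2OS cells 100 µM menadione for 2 hours and harvest RNA.
2. Parallel dishes will receive vehicle, 5 mM NAC, or menadione plus NAC. The induced halves should vanish with NAC.
3. I will probe northerns for the 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met.
4. I will reprobe for precursor tRNA-Tyr fragments, which build up when RTCB cannot join the exons.
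5. To check release, I will express C-terminally His-tagged angiogenin for 48 hours, stress the cells, immunoprecipitate the tag from cytoplasmic lysate, and blot for angiogenin and RNH1. Less RNH1 per recovered angiogenin indicates release.
6. I will repeat the rescue with a non-thiol antioxidant, because NAC can react directly with menadione.

This picture rests on single doses in one line, and other labs' results are mixed, so my controls must confirm it before we adopt a standard. In any other line, I will titrate dose and time. Precursor fragments without halves would suggest that the RNases are still inhibited, while modest halves without fragments would suggest active RTCB. I will also need a knockdown or knockout before crediting angiogenin itself.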